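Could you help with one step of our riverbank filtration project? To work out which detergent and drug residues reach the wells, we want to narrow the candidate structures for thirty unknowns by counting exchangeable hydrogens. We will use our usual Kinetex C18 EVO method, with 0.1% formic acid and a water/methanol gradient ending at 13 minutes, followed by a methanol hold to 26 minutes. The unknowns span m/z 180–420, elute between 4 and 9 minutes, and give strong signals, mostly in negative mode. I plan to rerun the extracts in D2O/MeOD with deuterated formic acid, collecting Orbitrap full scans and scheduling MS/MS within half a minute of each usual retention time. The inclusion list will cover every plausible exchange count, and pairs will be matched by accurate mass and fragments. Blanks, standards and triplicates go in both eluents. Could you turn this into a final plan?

Your design suits these unknowns, and the main question is whether they will stay inside the MS/MS windows. Deuterated solvents slightly alter retention and acid dissociation, and small differences can accumulate into large shifts during a long isocratic hold. That could matter for strongly retained surfactants in your methanol hold, but your compounds elute at 4 to 9 minutes, while the rising gradient keeps shifts small. I would expect half a minute to be enough, and the standards and full scans will reveal any exceptions.

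Back-exchange could lower the counts, but both eluents and the acid are deuterated, and a small protiated injection is heavily diluted on the column. Hydrogens on oxygen, nitrogen and sulfur should mostly exchange well before elution, and your standards will show how complete this is. Confusing deuterium with carbon-13 is also unlikely to mislead you, since the increments differ by about 2.9 mDa and strong signals allow comparison with the ordinary isotope pattern. Because the inclusion list covers every plausible count, an unexpected shift should still trigger fragmentation.

The arithmetic depends on the ion. A deprotonated molecule has lost one exchangeable position, so a compound with only one, such as a simple sulfonic acid, will show no mass shift in negative mode. That is an informative result, although positional isomers will often share a count and remain unresolved.

Go ahead as proposed. Run blanks, standards and triplicate extracts in the ordinary eluents, equilibrate in the deuterated ones, and repeat the sequence with your scheduled list. Match pairs by accurate mass and fragments, then divide the shift of each fully exchanged, singly charged ion by 1.00628. Add one for deprotonated ions or subtract one for protonated ions, and retain the candidates whose neutral structures have that many exchangeable hydrogens.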